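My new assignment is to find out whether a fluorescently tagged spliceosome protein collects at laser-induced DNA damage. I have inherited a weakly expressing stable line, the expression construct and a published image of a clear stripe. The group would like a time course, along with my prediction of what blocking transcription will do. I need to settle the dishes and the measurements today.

How much protein did the published cells make? Overexpression supplies spare molecules, whereas mine may nearly all be working in spliceosomes. A stripe needs free protein as well as binding sites, so my baseline could be flat, and blocking transcription could bring a stripe out. The evidence comes from one factor in one cell type, so I must check.

I need four conditions: vehicle, an hour of 50 μM DRB against transcription, an hour of 100 nM spliceostatin A against splicing, and higher transient expression. GFP alone is my negative control.

I will note initial brightness and start filming at the moment of damage. Using background-subtracted values, I will divide the track's after/before ratio by that of the nucleus. Above one is recruitment and below one is exclusion, with undamaged areas defining the noise.

Should all three interventions uncover recruitment, I will test for release by looking for quicker photobleaching recovery in undamaged, drug-treated cells. Greater mobility with weaker recruitment would instead suggest transcription-dependent sites. An induced stripe will not establish what the endogenous protein normally does.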